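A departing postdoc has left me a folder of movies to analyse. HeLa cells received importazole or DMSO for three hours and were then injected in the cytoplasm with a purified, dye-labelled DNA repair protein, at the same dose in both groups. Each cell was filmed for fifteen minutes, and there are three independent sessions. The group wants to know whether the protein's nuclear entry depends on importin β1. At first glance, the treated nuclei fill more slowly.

Could the treated cells simply contain less labelled protein? I would worry about that if they were making it from a transiently transfected plasmid. Importazole can then lower total levels within three hours, weakening the signal in both compartments. Findings on that are mixed, so with a plasmid I would check whole lysates and include a non-nuclear protein carrying the same tag.

This cargo came through a needle after the pretreatment, at a matched dose. The cells' transcription and translation contribute nothing to the fluorescence, and the first frame shows what each one received. I have no need for an expression control.

I will do the standard uptake analysis. After excluding cells that were damaged or injected in the nucleus, I will subtract background, express nuclear fluorescence as a share of the starting whole-cell signal, and fit the initial slope. Then I will compare drug with DMSO within each session, treating sessions as my replicates. Consistently slower accumulation will go into the report as evidence for importin β1 dependent entry.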